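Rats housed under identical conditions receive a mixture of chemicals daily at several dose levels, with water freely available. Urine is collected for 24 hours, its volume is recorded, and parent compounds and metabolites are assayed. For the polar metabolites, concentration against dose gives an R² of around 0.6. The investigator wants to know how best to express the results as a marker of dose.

Uniform housing and full-day collection have probably averaged out much of the dilution already.

**Question 1. Will multiplying concentration by volume tighten the fits?**

Often it will not, and most of a mixed panel can get worse. Volume carries collection error, and concentrations of lipophilic compounds may barely respond to urine flow. Even polar metabolites may gain only a few hundredths in R², or lose. Evidence for these sizes is thin, so test each analyte.

**Question 2. What else could explain an R² of 0.6?**

Absorption, metabolism and assay recovery all vary, and multiplying by volume removes none of that. The response may also flatten, so check whether the highest doses separate.

**Question 3. How should the investigator decide?**

First check whether volume changes with dose, since conversion would then alter the signal. Subtract dose-group means from log concentration and log volume, using detected values, and regress the concentration residuals on the volume residuals. Conversion reduces log-scale scatter only at slopes below −0.5. Keep concentration unless bootstrapping rats within dose groups shows a convincing R² gain.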